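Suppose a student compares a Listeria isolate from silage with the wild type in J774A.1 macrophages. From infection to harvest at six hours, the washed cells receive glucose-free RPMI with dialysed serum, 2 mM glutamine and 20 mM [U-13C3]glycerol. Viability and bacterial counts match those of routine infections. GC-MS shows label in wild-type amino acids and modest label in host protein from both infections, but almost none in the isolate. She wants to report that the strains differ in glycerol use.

**Question 1. When would unlabelled bacteria be misleading, and does that apply here?**

They mislead when the tracer fails to reach them. In these macrophages, that can happen if glucose remains during labelling, even at 2.5 mM. The cultures look healthy, but host and bacteria both stay unlabelled. Her medium contained no glucose, however, and the cells were washed. Label in both host fractions and in the wild type confirms that glycerol was delivered. She has no reason to change the medium and can compare the strains in the ordinary way.

**Question 2. How should she work through the data?**

She should first keep the host and bacterial measurements separate and correct each for natural isotope abundance. Next, she calculates percentage 13C excess for each amino acid as 100 × Σ(i × fᵢ)/n, with n the number of carbons and fᵢ the fraction of molecules in which i are labelled. She then compares alanine, aspartate and glutamate between each strain and its host, and between strains, across replicates. Wild-type enrichment clearly above the host's indicates probable direct use. Finally, she inspects triply labelled aspartate, which is particularly telling because Listeria synthesises aspartate itself, while alanine may come from the macrophage. Her viability checks and counts already argue against dying hosts or poor bacterial growth as explanations.

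**Question 3. What may she conclude?**

Her reading is sound. She can report that the isolate incorporates much less of the supplied glycerol than the wild type under these conditions, consistent with a strain difference. The data do not identify the responsible gene or distinguish bacterial uptake from catabolism. Nor do they show how much either strain relies on glycerol in glucose-fed cells, and any unlabelled glycerol supplied by the host goes undetected. Those limits define the scope of her claim without overturning it.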